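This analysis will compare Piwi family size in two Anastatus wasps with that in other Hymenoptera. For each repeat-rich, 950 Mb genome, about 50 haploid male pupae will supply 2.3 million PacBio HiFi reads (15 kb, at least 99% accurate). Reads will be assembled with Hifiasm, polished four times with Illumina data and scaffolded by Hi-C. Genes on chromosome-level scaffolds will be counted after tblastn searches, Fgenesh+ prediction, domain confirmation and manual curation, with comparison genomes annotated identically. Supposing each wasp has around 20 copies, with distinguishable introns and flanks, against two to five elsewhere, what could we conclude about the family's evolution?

We would conclude that the Piwi family has expanded substantially in the lineage leading to these wasps, by roughly four- to tenfold relative to the other Hymenoptera. Gene duplication in this lineage is far more economical than repeated losses in all the others.

A repeat-rich assembly from pooled males could represent one locus more than once, but that would have to happen about fifteen times in each species to explain the result. The reads give roughly 36-fold coverage and are long and accurate enough to link gene copies to their surroundings. Redundant versions of one locus would have nearly identical introns and flanks and would often remain unplaced, whereas these copies are distinguishable and lie on chromosome-level scaffolds. A stray allelic copy or two would leave the contrast intact, and identical annotation makes the counts comparable.

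We will therefore report the expansion as real, using a gene tree to establish which duplications preceded the split between the two species, and chromosomal positions to distinguish tandem from dispersed copies.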